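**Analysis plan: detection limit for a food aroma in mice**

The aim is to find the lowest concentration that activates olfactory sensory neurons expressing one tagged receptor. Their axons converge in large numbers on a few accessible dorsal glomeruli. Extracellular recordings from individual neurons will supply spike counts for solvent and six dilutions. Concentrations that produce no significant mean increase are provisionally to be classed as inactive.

We will replace "inactive" with "not detected" and give the confidence interval for each odor-minus-solvent difference. Its upper limit states how large a firing increase could have escaped us.

In Drosophila olfactory neurons, imaging calcium in converging terminals can pick up responses absent from averaged single-cell records. This may reflect pooling, and it rests on limited evidence. We will treat an inflated electrode threshold as a possibility in mice and check it before changing methods.

Both measurements will use one genotype, carrying a calcium indicator in the tagged neurons. Each will receive solvent and four dilutions spanning the electrode threshold, with matched odor delivery, equal trial numbers and windows fixed in advance. For imaging, we will average ΔF/F, the change in fluorescence divided by its baseline, across glomerular pixels and repeats. A response must exceed solvent and increase with concentration.

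Spike rates and timing will come from electrodes in either case. If imaging resolves lower concentrations, it will define the detection limit. If it does not, we will retain the electrode estimate.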